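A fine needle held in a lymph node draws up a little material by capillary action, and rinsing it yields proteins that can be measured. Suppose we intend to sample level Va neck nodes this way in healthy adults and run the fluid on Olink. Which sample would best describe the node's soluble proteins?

A flush contains tissue material plus any blood collected. If ordinary carryover explained its signal, a needle completely full of blood should give at least as much. It gives less, and lacks hundreds of the aspirate's proteins on a broad panel. Looking cleaner is therefore a poor reason to choose the first pass. The second pass's first flush is richer and more consistent between donors, while later flushes are weaker.

So sample one node twice with fresh 23G needles. Assay the second needle's first 1 mL PBS flush beside identically processed, same-donor finger-prick blood, crediting the node only with targets exceeding that control.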